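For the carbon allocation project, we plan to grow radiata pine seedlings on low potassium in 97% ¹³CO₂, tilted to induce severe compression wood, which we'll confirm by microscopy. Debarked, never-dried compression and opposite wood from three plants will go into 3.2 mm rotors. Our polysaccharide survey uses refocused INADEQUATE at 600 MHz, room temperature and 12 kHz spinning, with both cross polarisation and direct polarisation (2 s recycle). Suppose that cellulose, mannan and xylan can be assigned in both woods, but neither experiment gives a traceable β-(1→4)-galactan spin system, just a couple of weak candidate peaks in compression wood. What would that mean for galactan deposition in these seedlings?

We would be setting a missing signal against a strong expectation, because β-(1→4)-galactan is characteristic of severe compression wood and normally makes up several percent or more of the wall. Could low potassium have suppressed it? Deficiency can restrict growth and carbon supply, but nearly eliminating one polymer while leaving severe compression wood anatomy intact would be surprising, and we have no potassium-replete comparison. Poor labelling is also an unattractive explanation. INADEQUATE needs adjacent carbon-13 atoms, but the other polysaccharides in the same wood evidently have them.

Overlap could hide part of the trail, since galactan C1 lies close to cellulose C1 near 105 ppm. Its C4 near 78 ppm should still offer a foothold, however, so crowding alone probably wouldn't erase an abundant component.

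We should look harder at what our experiments select. Cross polarisation favours rigid chains, while direct polarisation with a 2 s recycle favours mobile carbons that relax quickly. It is tempting to assume that together they see everything. Yet both pass through the same refocused INADEQUATE echoes, which last milliseconds and discard any signal that dephases quickly. Hydrated galactan partly restrained in a lignified wall could move at rates that interfere with decoupling or 12 kHz spinning, giving it just such a short coherence lifetime. Never-dried wood at room temperature makes that plausible. It would then be weak in both spectra, however much was present, and good cellulose, mannan and xylan signals would not tell us otherwise. The couple of candidate peaks might be what survives.

We would read the result as galactan poorly detected under these conditions, and draw no conclusion that deposition had fallen. We think it considerably more likely present than absent, although we are less sure that motion explains the loss. Before putting any galactan figure into the carbon budget, we would hydrolyse the rotor contents and compare galactose in compression and opposite wood, a measurement that doesn't depend on chain mobility.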